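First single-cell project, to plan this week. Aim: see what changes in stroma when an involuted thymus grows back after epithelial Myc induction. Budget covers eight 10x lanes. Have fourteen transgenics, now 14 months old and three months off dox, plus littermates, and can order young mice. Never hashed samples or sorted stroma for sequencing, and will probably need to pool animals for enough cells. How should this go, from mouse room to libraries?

First find out which thymuses regrew, or pooling will blur your signal. Perhaps only a third do after Myc induction, and the reporter won't identify them. Ultrasound all fourteen alongside controls, calibrating against cell counts in your rehearsal mice.

With around five responders, I'd run two pools each of enlarged, unenlarged, dox-treated littermate and young thymuses, one per lane, without hashing, which costs scarce cells. Unenlarged mice control for Myc expression without regrowth.

Order young mice now and rehearse twice on spares, including old ones, whose yield sets pool size. Expect three or four sex-matched mice per pool, or about two for enlarged thymuses, and keep leftover transgenics for histology. Harvest over three days with groups mixed. Weigh, digest and count each thymus before pooling, which also classifies them if you can't scan. A working cutoff is 1.5 times mean aged control cellularity.

Mince and digest at 37°C in Liberase TM (about 0.5 Wünsch units/mL) with DNase I, for three 15-minute rounds with gentle pipetting. Collect released cells onto ice and finish the fragments, which hold much of the stroma. Deplete with CD45 beads, then sort live CD45-negative, Ter119-negative cells through a 100 micron nozzle into medium with serum. Record EpCAM and any reporter without gating on them, so you keep fibroblasts and endothelium.

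Wash out EDTA, recount and load promptly at over 85% viability, targeting 8,000 to 10,000 cells per lane. Prepare libraries together, sequence about 40,000 reads per cell and add the transgene to your reference. Analyze pools as your replicates, treating two per group as exploratory.

If rehearsal yields are poor, accept 3,000 cells per lane before sacrificing replicates.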